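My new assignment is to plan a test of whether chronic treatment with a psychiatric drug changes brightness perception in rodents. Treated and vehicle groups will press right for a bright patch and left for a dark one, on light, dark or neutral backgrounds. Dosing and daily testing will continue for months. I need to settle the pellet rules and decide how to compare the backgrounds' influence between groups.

The standard choice is to pay ambiguous patches randomly, but that shrinks the measured illusion in simulated learners by shifting their context-specific criteria. If rodents behave likewise, a drug effect on learning could resemble one on vision.

I'll chart each background's bias against neutral from day one, accounting for stimulus settings. Should it wane, I'd bet on criterion learning, though a matching loss on an independent perceptual measure would change my mind.

My first remedy to try would be the joint fit Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S). It uses luminance x, the cumulative normal Φ and one decision bias D, plus per-background lapses λ1 and λ2, noise S and perceptual bias P (zero for neutral). With moderately wide, informative priors, I'd start at their means and update trialwise once every pairing had appeared. Pellets would follow "bright" above P's posterior mean and "dark" below, ignoring D.

In simulation, this preserves constant biases but mistracks drifting ones at animal-like learning rates, so I won't trust it to trace a gradual drug effect.

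I'll keep random rewards unless the bias falls and about 30 sessions on new, matched, counterbalanced backgrounds favor the replacement.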